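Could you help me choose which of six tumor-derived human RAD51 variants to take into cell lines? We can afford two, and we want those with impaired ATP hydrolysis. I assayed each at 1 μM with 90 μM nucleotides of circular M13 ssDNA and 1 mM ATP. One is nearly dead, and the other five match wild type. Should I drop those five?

Keep them for now. You used 90 nucleotides per protomer, and wild-type RAD51 activity peaks near three, then declines. Variants need not decline proportionally, so one with roughly half the turnover could look normal.

Rerun every protein, including wild type, at 1 μM with 0, 1, 2, 3, 4, 6, 10 and 30 μM nucleotides, keeping 1 mM ATP. Shortlist by peak height and position. A lower peak at wild type's ratio argues against weak binding. A peak requiring more DNA suggests faulty binding or assembly, so recheck that protein's concentration and measure binding directly.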